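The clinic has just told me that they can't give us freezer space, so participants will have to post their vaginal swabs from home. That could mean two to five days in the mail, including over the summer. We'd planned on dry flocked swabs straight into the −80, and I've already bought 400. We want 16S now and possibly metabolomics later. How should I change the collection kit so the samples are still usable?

I'd keep your flocked swabs and have participants snap one straight into a screw-cap tube containing about 1 mL of DNA/RNA Shield. This stops growth and protects DNA through five days of summer post. Check that the breakpoint fits the tube and that your extraction kit is compatible, and avoid bleach, which can react with such buffers. OMNIgene VAGINAL is a good ready-made alternative, though it costs more and includes its own swab.

Metabolomics needs a second swab, because those buffers interfere with mass spectrometry. My best bet is a tube of 95% ethanol, but agree this with the metabolomics lab and check the postal rules for flammable liquids. If ethanol is ruled out, use a dry swab frozen at home and returned overnight with ice packs. Dry swabs in ordinary post are a reasonable fallback for 16S, but poor for metabolites.

Include a leakproof bag, absorbent pad, rigid prepaid mailer and a card for the collection date. Tell participants to swab first, never wet the swab beforehand, and post indoors early in the week. Log transit time and freeze at −80 °C on arrival.

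Before ordering in bulk, compare replicate swabs from five to ten volunteers, frozen immediately or held for five days at 37 to 40 °C. Post some blank kits too, and check whether you need an ethics amendment.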